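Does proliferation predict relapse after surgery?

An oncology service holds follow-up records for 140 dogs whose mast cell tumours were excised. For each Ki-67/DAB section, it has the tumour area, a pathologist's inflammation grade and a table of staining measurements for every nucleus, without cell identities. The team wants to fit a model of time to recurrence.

The predictor must be derived first. Suppose area A contains T tumour cells, called positive at rate t, and N other cells, called positive at rate n. Then:

Positive fraction = (tT + nN)/(T + N) = t + (n − t)N/(T + N).

With n = 0, inflammation dilutes the score. But granulocytes often take up faint nonspecific DAB, and t is usually small, so n can exceed t and inflate it. Changing the denominator gives:

Positive density = tT/A + nN/A.

The unwanted term survives, so the model could mistake inflammation for proliferation.

Because granulocyte staining is mostly weak, demanding darker staining should shrink n proportionally more than t. Hence use:

Predictor = strongly positive nuclei / tumour area in mm².

Start with central DAB below 70 (0 darkest, 255 lightest), adjusting until granulocytes are excluded and clearly labelled tumour nuclei retained. Preserve the other counts, and refit without markedly inflamed tumours.

Reactive stroma may still contribute, which KIT/Ki-67 double labelling can check. Treat outcome associations as exploratory, and borrow no hotspot cutoffs.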